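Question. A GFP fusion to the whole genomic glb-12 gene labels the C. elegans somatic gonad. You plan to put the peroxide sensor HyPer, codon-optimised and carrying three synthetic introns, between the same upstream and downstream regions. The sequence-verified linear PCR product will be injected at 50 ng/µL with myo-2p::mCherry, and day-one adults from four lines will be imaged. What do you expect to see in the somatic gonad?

Model answer. Poor translation is the usual fear with a foreign protein, but this sensor has already been adapted to worm codon usage. More significant is that the expected pattern comes from a complete gene, whereas the new construct borrows only its two ends. Instructions about where a gene is expressed can lie within the gene itself, and replacing the middle throws them away, however accurately the ends are copied.

Here the discarded DNA includes the four native introns, and the glb-12 flanks are known to need native introns for somatic gonad expression, probably because these contain an enhancer. Synthetic introns raise expression in general but do not substitute. I therefore expect lines with red pharynxes and no usable sensor signal in the somatic gonad, which could easily be misread as showing that HyPer does not work in that tissue.

The experiment can be repaired without recloning. Amplify three short products from genomic DNA, covering intron 1, introns 2 and 3 together, and intron 4. Purify them and add each at 2–6 ng/µL to the sensor at 50 ng/µL and the marker at 2.5 ng/µL. They presumably act by joining the same array as the promoter. Image at least ten animals from several lines, alongside the genomic reporter and lines made without fragments. Because arrays are mosaic, take peroxide measurements only from animals whose somatic gonad is clearly fluorescent.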